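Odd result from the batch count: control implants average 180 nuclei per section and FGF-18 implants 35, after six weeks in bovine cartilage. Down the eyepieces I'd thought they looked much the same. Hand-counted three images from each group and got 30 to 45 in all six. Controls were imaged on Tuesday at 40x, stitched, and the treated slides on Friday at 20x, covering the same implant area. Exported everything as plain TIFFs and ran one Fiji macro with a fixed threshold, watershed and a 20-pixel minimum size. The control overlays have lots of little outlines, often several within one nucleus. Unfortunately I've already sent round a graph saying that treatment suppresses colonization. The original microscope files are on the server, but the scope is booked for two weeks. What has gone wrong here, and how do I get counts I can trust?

The macro is almost certainly splitting control nuclei into fragments. With the same camera and binning, a nucleus covers four times as many pixels at 40x, so watershed fragments pass your 20-pixel cutoff. The fixed threshold may add to this if brightness differed between days. You shouldn't need the microscope.

1. Send a correction today: "Please disregard the graph. An analysis artifact inflated the control counts. Preliminary hand counts show no clear difference, and a full recount will follow."
2. Open the originals through Bio-Formats and check the pixel sizes, which plain TIFF exports can lose.
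3. Downsample the controls with averaging to match the 20x pixel size, and check the stitching seams for duplicated nuclei.
4. Subtract background, apply a Gaussian blur of about 1 µm, and use one automatic threshold method, such as Otsu. Fill holes before watershed.
5. Set the minimum size in calibrated units, starting around 15 µm² and checking against your smallest real nuclei.
6. Compare with blinded hand counts on five or more images per group. Aim for agreement within about 10%, with no bias by group, then rerun everything and inspect the overlays.

If splitting persists, try StarDist, or simply count everything blind by hand, which is manageable at about 40 nuclei per section. Average the sections within each implant before comparing groups.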